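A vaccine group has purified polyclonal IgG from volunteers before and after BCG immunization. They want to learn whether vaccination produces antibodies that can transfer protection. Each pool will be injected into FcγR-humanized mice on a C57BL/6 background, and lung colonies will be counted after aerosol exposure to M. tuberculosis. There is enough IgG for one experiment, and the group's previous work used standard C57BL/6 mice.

Let C(t) be the control burden at time t and L the detection limit, both in log10 CFU. A reduction Δ can be measured in full only if C(t) − Δ > L. The available range is therefore C(t) − L.

Borrowing the wild-type two-week endpoint assumes that both strains share C(t). However, untreated humanized mice can run lower at two weeks and draw level at around four. This shrinks the early range and favors waiting.

Waiting has its own bound, because mice begin responding to human IgG at roughly four to five weeks. A harvest near day 21 falls between these constraints. Since transferred IgG is cleared meanwhile, inject on day −1 and again on day 10. The amount must be established for polyclonal material.

For 80% power at a two-sided 5% level, n ≈ 2 × (1.96 + 0.84)² × (SD/Δ)², or about 16 × (SD/Δ)² per group, with SD taken from humanized mice.

This argument gives a window without proving an optimum. The early gap is unexplained and could depend on the colony, so check C(t) locally in both strains at weeks two, three and four.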